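How can a functional protein fail a test of its function? Consider DAAM1, which promotes actin assembly. When it is tagged so that rapamycin should capture it at the cell's edge, very little moves there, probably because existing filaments retain it. It can then seem to lack activity.

Or consider CALHM6, a macrophage channel. Withdrawing calcium produces no detectable ATP release through it, even when it is strongly expressed, probably because it reaches the outer membrane only after the cell is activated. Each assay measures access to a site as well as ability to work there.

**Exercise**

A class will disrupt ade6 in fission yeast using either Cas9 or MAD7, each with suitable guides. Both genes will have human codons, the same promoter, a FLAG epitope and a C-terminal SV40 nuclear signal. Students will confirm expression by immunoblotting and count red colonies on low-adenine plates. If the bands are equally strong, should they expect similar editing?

**Solution**

The blot pools all compartments, so it cannot show how much protein is available at the site of action. The SV40 signal matches DAAM1's tag, and the strong band matches abundant CALHM6. Neither proves arrival. If MAD7 enters nuclei less readily, it will edit less and be wrongly judged the poorer catalyst.

That outcome is plausible here, though not established. In Komagataella phaffii, SV40 suffices for Cas9 but leaves MAD7 at a few percent disruption. The host's Set7 signal raises this to roughly 60%, perhaps by aiding import or instead by avoiding a toxic nuclear excess, whereas host codon optimization can suppress both editing and transformant recovery.

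The class should therefore divide up a screen, pairing single C-terminal SV40 or Set7 signals with several MAD7 coding sequences. Each group should use the same guide, report transformant yield, and score 40–70 random colonies before the nucleases are compared.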